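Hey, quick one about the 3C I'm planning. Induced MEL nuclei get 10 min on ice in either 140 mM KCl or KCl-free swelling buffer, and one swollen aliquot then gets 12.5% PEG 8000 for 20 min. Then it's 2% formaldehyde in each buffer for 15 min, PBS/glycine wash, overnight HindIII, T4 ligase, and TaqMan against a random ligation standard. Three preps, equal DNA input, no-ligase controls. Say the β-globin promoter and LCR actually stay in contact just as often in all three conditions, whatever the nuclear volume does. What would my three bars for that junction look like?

With contact frequency held constant, your bars can only separate if the buffers change how efficiently a contact becomes a junction. The random ligation standard corrects for PCR efficiency, and equal DNA input corrects for loading, so neither would remove such a bias.

One possibility is that the fixative runs short in PEG. Your 2% formaldehyde is about 0.67 M, while 12.5% PEG 8000 is about 16 mM, or roughly 30 mM hydroxyl ends, so it could tie up only a few percent. Viscosity hardly matters either. Even if slowed tenfold, formaldehyde diffuses across a nucleus in around a second or less, against 900 seconds of fixation.

The more serious possibility is that chromatin fixed while swollen digests or ligates differently. Both partners must be cut, so the signal scales roughly with the square of the cutting fraction. A shift from 80% to 75% costs about 12%, while halving a bar would take a fall to about 57%. All three samples are washed into the same conditions for an overnight digest, normally with excess enzyme, and swelling should if anything improve access. Ligation then occurs between ends held together in fixed chromatin, so doubling nuclear volume does not simply halve their local concentration. Modest differences are plausible, but there is no strong reason to expect a large one.

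Carried-over PEG could also stimulate the ligase, but that takes concentrations of several percent. Even 1% carryover leaves only about 0.1% PEG, before further dilution.

You should therefore see three bars of roughly equal height, within ordinary 3C scatter of perhaps a few tens of percent, with no pronounced dip on swelling or rebound in PEG. A qPCR across the two HindIII sites in aliquots saved before ligation will confirm that cutting was comparable.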